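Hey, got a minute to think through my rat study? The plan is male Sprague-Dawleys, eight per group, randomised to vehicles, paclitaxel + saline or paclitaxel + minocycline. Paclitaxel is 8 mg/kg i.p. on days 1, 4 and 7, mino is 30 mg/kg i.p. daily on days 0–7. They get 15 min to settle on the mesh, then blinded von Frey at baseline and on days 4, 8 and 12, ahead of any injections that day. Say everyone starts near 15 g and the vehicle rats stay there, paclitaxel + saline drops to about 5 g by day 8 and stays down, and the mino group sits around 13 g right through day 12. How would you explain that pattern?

Von Frey measures the force that triggers withdrawal, so a fall from 15 to 5 g means mechanical hypersensitivity, while a drowsy or analgesic-treated rat can read high. Could minocycline simply be dulling the response? That would need it to be acting at testing, but its half-life in rats is a matter of hours. You test about a day after dosing on days 4 and 8, and five days after the last dose on day 12, when masked hypersensitivity should have reappeared.

So I'd say minocycline largely prevented paclitaxel-induced mechanical allodynia through day 12. Damping of macrophage and microglial activation is a plausible explanation, though thresholds alone don't identify the mechanism.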